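A fluorescent reporter for the protein αSMA is meant to let researchers sort activated fibroblasts from injured mouse hearts. Soon after injury, however, most activated cells are still dark, probably because the reporter lags. They land in the "negative" tube and blur the comparison.

Reporters also guide electrodes to human neurons grafted into mouse brain. Some neurons switch theirs off and go unrecorded, possibly making the graft seem less mature. In both cases, a tool that reaches some cells is trusted to reach them all.

**Exercise**

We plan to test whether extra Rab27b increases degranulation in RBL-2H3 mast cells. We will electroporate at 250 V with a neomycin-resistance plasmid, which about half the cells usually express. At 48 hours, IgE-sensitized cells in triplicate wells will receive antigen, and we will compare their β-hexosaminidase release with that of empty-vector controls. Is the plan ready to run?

**Solution**

The treatment reaches part of a population, yet the measurement covers all of it. Missed members behave normally and pull the average toward the control. Like the heart sorter's tube, each Rab27b well holds a mixture, so roughly half of any effect will vanish and a real enhancer could be dismissed.

Here, better labelling would not help, because the missed cells would still secrete. Remove them before the assay. Although stable lines take a week or more, one day of G418 can raise expressing RBL-2H3 cells from about half to nearly 90%. Start with at least twice the usual cells, allow 24 hours of recovery, then give both groups 0.6 mg/ml G418 until 48 hours. Wash away dead cells and assay equal numbers of viable survivors.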